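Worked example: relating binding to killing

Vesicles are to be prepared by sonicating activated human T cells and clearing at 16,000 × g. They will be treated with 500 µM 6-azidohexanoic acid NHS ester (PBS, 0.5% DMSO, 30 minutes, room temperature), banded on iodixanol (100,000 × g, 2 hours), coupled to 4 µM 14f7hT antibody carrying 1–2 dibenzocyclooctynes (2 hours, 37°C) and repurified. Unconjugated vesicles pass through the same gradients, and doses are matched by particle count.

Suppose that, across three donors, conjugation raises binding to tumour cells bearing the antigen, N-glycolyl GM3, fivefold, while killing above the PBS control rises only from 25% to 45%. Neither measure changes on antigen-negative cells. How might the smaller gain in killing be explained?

I first need to put the two measurements on comparable scales, because 25% killing cannot rise fivefold. If lethal events occur randomly, survival of 75% and 55% corresponds to roughly 0.29 and 0.60 events per cell. Five times the binding has therefore bought about twice the lethal activity.

Could the chemistry have damaged the vesicles? I doubt that 0.5% DMSO and copper-free coupling would rupture membranes, and one or two cyclooctynes per antibody allow little crosslinking. The NHS ester could also modify lysines on effectors such as Fas ligand. But either kind of damage would have to remove more than half the potency to explain the remaining gap, and that should also reduce any baseline killing of antigen-negative cells. Their unchanged binding and killing argue against it.

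I also wonder about the antibody itself, since 14F7-family antibodies can directly injure antigen-bearing cells. Repurification removes free antibody, but the attached fraction might contribute. Antibody on non-cytotoxic vesicles would apportion that, although it concerns the source of the extra killing and would not readily explain the shortfall.

My reading is that targeting works, and that steps after attachment now limit killing. Sonication produces mixed vesicles, only some carrying much cytotoxic cargo. Those must still engage death receptors or deliver granzymes to the cytosol, and tethering to a ganglioside guarantees neither. Additional vesicles are also wasted on cells that are already dying or resistant. I would titrate both preparations and compare the particle doses giving equal killing to measure the real gain in potency.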